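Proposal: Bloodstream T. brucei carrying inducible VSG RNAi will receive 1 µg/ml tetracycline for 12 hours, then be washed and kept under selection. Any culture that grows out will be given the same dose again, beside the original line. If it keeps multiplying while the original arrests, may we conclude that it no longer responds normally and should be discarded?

Review: A heavy dose followed by washing invites caution, because remnants of a stimulus may go on acting. In tests of reversibility, that could prolong knockdown and understate recovery, which is why those use minimal doxycycline, starting near 300 pg/ml.

Some tetracycline may well persist here, and might even favour unresponsive cells. But you ask only whether the resulting culture still arrests when fully induced. Residue merely adds a trace to a saturating dose, and cannot make responsive cells grow through it.

Your conclusion would stand. Rechallenge at 1 µg/ml as written, and discard cultures that keep growing.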